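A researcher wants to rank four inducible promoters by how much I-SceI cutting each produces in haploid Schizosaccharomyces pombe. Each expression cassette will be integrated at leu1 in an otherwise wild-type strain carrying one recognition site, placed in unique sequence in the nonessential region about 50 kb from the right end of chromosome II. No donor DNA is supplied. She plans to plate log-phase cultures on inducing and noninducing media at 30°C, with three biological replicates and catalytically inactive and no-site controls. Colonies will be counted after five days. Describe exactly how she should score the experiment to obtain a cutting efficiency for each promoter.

The obvious score is one minus the ratio of induced to uninduced colonies, which assumes that a cut cell dies. With no donor and both sister chromatids cleavable, that is often a reasonable approximation. Precise rejoining restores the site for another round, and the inactive enzyme and no-site controls cover toxicity from the medium or protein.

But the site's position also determines what a break costs. Everything distal to this one is dispensable, and fission yeast chromosomes I and II share subtelomeric sequences. A cut cell could lose the tip and recover by adding a telomere or recombining with another end. Unique sequence at the site does not prevent this, because resection can expose other sequences. Five days also gives delayed survivors time to form colonies. I cannot predict their frequency, but I see a real risk that killing alone would underestimate cutting and compress the ranking.

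I would therefore have her count all colonies, including small ones, and calculate survival, S, as induced divided by uninduced colonies, corrected for dilution. She should divide this by the corresponding ratio for the matched no-site strain and confirm that the inactive control stays near one.

She should then pick about fifty induced colonies at random per replicate, amplify across the site with an unrelated locus as a positive control, and sequence or digest the product with I-SceI. A missing or altered site counts as cut, as does a mixed colony. The same test on uninduced colonies will show whether a leaky promoter has already destroyed sites, in which case she needs a fresh, intact isolate.

If U is the fraction of induced survivors with only intact sites, her cutting efficiency is 1 − (S × U). She should rank promoters by its mean and spread across the three replicates, reporting it as the fraction of cells killed or altered by cutting, since perfectly repaired breaks remain invisible.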